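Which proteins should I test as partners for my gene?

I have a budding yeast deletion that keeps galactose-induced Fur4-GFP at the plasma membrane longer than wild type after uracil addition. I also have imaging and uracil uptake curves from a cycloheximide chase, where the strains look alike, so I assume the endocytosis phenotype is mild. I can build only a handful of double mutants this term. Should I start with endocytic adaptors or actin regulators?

Best answer: Your better candidates may be at the endosome. Fur4 can linger at the surface because it enters slowly, or because it escapes sorting at the multivesicular body (MVB) and comes back. Cycloheximide can abolish detectable return, so a sorting mutant may look normal in your chase. Settle this before building strains.

1. Check the drug's effect using the ESCRT mutant vps37Δ alongside your deletion. Wild type is no use as a positive control, since it delivers Fur4 to the vacuole.
2. Give about 90 minutes of galactose, then 20 minutes of glucose to shut off expression. Remove carbon for about an hour, until the surface signal is gone.
3. Refeed half of each culture with glucose alone and half with glucose plus 0.1 mg/ml cycloheximide. Image and assay radiolabeled uracil uptake at about 3, 10, 30 and 60 minutes. Calculate 100 × uptake / pre-starvation uptake. The vps37Δ cells should recover only without the drug.
4. Take fresh mutant and wild-type cultures with Fur4 at the surface. Add either 40 µg/ml uracil, which allows recycling, or cycloheximide, and follow them for up to two hours.
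5. For the cycloheximide cultures, plot percent of initial uptake on a log axis against time. The slopes estimate internalization rates.

A shallower mutant slope would justify your adaptor and actin crosses. Matching slopes, with a delay only in uracil, favor increased recycling, and I would then spend the term on MVB sorting genes.

Since the two triggers differ, also check that surface Fur4 is ubiquitinated normally and that your deletion does not worsen an ESCRT mutant's 5-fluorouracil sensitivity. That makes a good first cross.

Don't skip the control, because evidence for the block covers only Fur4 in vps37Δ, at one dose for an hour. Matching slopes also leave room for a subtle entry defect.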